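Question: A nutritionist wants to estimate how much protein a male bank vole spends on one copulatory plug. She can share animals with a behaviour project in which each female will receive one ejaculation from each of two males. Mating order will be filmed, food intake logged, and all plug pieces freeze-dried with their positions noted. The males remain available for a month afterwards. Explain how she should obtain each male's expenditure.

Model answer: An individual budget is wanted from material that two individuals have left in the same place. Successive deposits may stick together, and when the combined mass separates, nothing obliges it to part along the original join. Knowing who arrived first does not establish who made each fragment.

Bank vole plugs can indeed separate cleanly without separating by male. The fragment against the cervix can hold material from both, and the rear fragment just some of the second male's. Charging one fragment to each animal would make the second male's mating look too cheap. It would also exaggerate what remains of the first male's plug, while missing whatever he deposited that was dislodged. Drying and total protein assays recover neither quantity.

She should record the pieces and their combined mass, but treat both males' individual values as missing for any suspected mixture, stating how many are excluded. For the budget itself, she should use the spare month. After at least a week's rest, each male mates once with a female who has no other partner. That plug can be dried, weighed and assayed for protein, and the result entered against his own food intake.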